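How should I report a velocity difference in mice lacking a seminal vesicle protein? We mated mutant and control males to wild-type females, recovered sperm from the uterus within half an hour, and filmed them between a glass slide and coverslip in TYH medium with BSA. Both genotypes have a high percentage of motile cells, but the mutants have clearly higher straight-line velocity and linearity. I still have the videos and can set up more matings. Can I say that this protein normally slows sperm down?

You cannot say that yet, because the mutant sperm may simply be less sticky. Albumin keeps epididymal mouse sperm off glass, but around three quarters of fresh ejaculated sperm can still attach by the head. A tracker may call these cells motile because their tails move.

If a fraction f is anchored for the whole recording, mean straight-line velocity (VSL) is about (1 − f) times the free value. Anchoring half the cells therefore halves the mean without any change in swimming ability. Linearity falls too. Deleting those tracks could leave you with an atypical minority, so repeat the recordings on a surface that lets most cells swim.

1. Dip clean, warmed slides and coverslips into molten agarose, 0.5–1% in water. Drain them and dry them to a thin film.
2. Build chambers with both films facing the sample, separated by spacers of about 100 µm. Wet them with 37°C medium and remove the surplus before loading.
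3. Load one fresh uterine sample into both coated and untreated chambers, and do this for each genotype. The recipe comes from general practice, so this check is essential. Cauda sperm would make even a failed coating look good.
4. Watch the recordings and classify motile cells as free, sometimes attached or always attached. Look for a stationary head with an active tail.
5. Proceed when no more than about a tenth attach and the tails beat normally. Otherwise, look for bare patches or try poly-HEMA.
6. Record all males at the same short interval after mating and recovery. Waiting for release does not work, since many cells remain stuck after hours of capacitation and those that escape tend to be hyperactivated.
7. Compute VSL and linearity from attachment-free tracks, and give the attached fraction for every male. If the genotypes differ in that fraction, rerun the comparison with attached tracks included.

A difference that persists among free swimmers on the validated surface would support an effect on swimming.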